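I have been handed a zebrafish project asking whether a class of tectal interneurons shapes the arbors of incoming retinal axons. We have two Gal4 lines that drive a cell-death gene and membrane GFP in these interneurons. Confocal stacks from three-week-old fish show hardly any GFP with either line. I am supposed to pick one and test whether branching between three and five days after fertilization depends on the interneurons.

What will the axons actually touch on day four? Our stacks cannot tell me, because dying cells may offer contact cues until they are cleared. In the pupal fly brain, Hid can leave about half the membrane signal two days after driver onset, although adults look almost empty. Fish may clear cells much faster, so I need my own time course.

I will establish when each line starts, ideally including one active well before branching. Then I will image ablated fish and GFP-only siblings on days three, four and five. For each fish, R is mean GFP divided by mean neuropil counterstain, at a fixed region and depth. Loss is 1 − mean R(ablated) / mean R(control), using controls of the same age.

I will take whichever line leaves least on those days while preserving tectal layers and axon targeting. Their resemblance at three weeks cannot decide this. If arbors change more with earlier removal, lingering neighbors probably masked the effect. Normal arbors will speak only for days when the interneurons were mostly gone.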